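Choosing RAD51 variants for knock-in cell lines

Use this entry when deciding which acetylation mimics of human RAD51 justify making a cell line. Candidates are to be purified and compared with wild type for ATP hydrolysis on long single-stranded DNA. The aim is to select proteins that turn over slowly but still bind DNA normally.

Rank candidates at 3 nucleotides per protomer.

1. Combine 2 μM protein, 6 μM DNA nucleotides and saturating ATP. Extra DNA drags wild type down and can make a variant with roughly half its turnover pass as normal, costing you a candidate.

2. Run gel shifts even when DNA titrations peak together, because those peaks may miss weakened affinity.

3. Record how much protein produces complexes, since a more negatively charged variant may barely shift the DNA it coats.

4. Make cell lines from candidates that are slow in step 1 and match wild type in step 3.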